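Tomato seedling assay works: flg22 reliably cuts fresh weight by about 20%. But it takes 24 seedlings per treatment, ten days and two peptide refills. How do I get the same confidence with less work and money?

Your best bet is to reduce the variation between seedlings, because the number you need scales with its square. For a 20% effect at 80% power and a two-sided 5% threshold, you need about 24 per treatment when the standard deviation is 24% of the mock mean, but only 10 when it is 15%. Check your old runs first, as you may already be using more than necessary.

Germinate about twice the seed you need and transfer only seedlings with closely matched radicles. Blot consistently at harvest, and spread treatments evenly across plates. If size still varies, weigh each seedling aseptically at transfer and use that as a covariate. A correlation of 0.7 with final weight roughly halves the number required, though it adds a weighing.

Next, run one pilot comparing your current schedule against seven days with a single refill on day three or four, using 12 matched seedlings per group and a mock for each schedule. Add a group with no refill if you have room. Choose by the difference divided by the standard deviation, since a shortcut that shrinks the effect from 20% to 15% needs nearly 80% more seedlings. If the shorter run loses too much, keep the ten days and just drop a refill.

If your treatment medium contains sucrose, add a sucrose-free mock and flg22 pair to that pilot, on your current schedule. The usual 1% can mask flg22 growth inhibition in poppy. Tomato may differ, but a larger effect would save seedlings. Switch only if the mocks stay healthy and the separation improves reproducibly.

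To save peptide, use the smallest volume that keeps the roots covered without limiting mock growth. If you're at 1 µM, test 100 and 300 nM. Freeze concentrated single-use aliquots in low-binding tubes, and get a quote for custom synthesis, which is often much cheaper per milligram than small catalogue vials.

If you only need to know whether plants perceive flg22, switch to luminol ROS with 8 to 12 leaf discs from several plants, rested overnight and given 100 nM. It takes about an hour to read and uses very little peptide, leaving the weight assay for the lines where growth matters.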